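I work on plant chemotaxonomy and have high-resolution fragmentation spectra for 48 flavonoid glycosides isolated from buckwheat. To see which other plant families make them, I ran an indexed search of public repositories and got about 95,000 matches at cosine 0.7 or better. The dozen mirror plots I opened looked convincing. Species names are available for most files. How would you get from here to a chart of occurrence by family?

Match lists like yours come from comparing stripped-down spectra, which helps make the search fast. A scan sharing one strong aglycone fragment with your glycoside may score well once its other peaks are dropped. Many of your matches, possibly most, could therefore fail on complete spectra, and a dozen good plots cannot clear the rest. I cannot predict the loss for flavonoids, so measure it as follows.

First, pull the original scan for all 95,000 candidates through a spectrum resolver, leaving out any you cannot obtain.

Next comes the essential work of scoring each one again without peak filtering. Scale intensities consistently and match fragments within 0.02 Da, using each only once. Add up the products of matched intensities, then divide by √(Σa² × Σb²), where a and b cover every peak in the two spectra. Retain scores above 0.7 supported by at least three ions, and review sparse sodium adducts manually.

Finally, note the proportion retained per glycoside and chart the survivors by family. Confirm surprising occurrences with standards, and remember that an unmatched family may still make the compound.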